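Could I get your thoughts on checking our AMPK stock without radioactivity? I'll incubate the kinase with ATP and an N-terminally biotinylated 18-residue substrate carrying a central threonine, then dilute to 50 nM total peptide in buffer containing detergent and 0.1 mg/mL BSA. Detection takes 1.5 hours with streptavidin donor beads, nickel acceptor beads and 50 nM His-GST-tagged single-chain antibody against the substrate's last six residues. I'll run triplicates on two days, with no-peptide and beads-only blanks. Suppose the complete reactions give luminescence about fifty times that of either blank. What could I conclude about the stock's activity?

The first thing I notice is where the antibody binds. The last six residues are 13–18, while a central threonine sits at about position 9 or 10. So the epitope doesn't include the phosphorylation site, and it is present whether or not the kinase has done anything.

Following that through, streptavidin holds the biotinylated end of the peptide, the antibody holds the other end, and its His tag recruits the nickel acceptor bead. Unphosphorylated peptide completes that bridge perfectly well. With 50 nM each of peptide and antibody, I'd expect a strong signal even from a dead stock.

Could the phosphate change antibody binding from a few residues away? It might a little, but nothing here suggests that binding would depend on it, and any effect could go in either direction. Would the blanks reveal the problem? No, because both lack peptide, so neither can form the bridge. The fiftyfold difference just compares peptide with no peptide, and repeating it on a second day would reproduce the same thing.

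So I'm afraid you could conclude that the peptide, antibody and beads assemble properly, but nothing about AMPK activity. I'd expect a reaction lacking kinase or ATP to be about as bright as the complete one.

I'd swap the antibody for a His-tagged reagent that requires the phosphothreonine, such as a phosphospecific antibody fragment or an FHA domain suited to your sequence. First confirm that it distinguishes synthetic phosphopeptide from unmodified peptide. Then make standards by mixing the two at a constant 50 nM total, and include no-enzyme and no-ATP controls containing the full amount of peptide. If product rises above those controls in proportion to time and enzyme concentration, the stock is active, and the initial slope will give you its specific activity.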